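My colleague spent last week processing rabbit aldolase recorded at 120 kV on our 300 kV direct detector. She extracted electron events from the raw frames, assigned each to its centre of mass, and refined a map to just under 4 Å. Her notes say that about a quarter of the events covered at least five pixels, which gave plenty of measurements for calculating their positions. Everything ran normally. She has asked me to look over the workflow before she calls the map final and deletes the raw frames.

Review: She should keep the frames and recount them. Those broad events are where the centre of mass works worst. Their peak appears to stay close to where the electron arrived, while a weak trail, probably backscatter, shifts the average. A map from such events alone can be over half an ångström better with brightest pixels, and better again with their footprints preserved.

First, she should regenerate the events by thresholding the gain-corrected frames and joining connected pixels, this time saving each footprint.

Second, she should make half-maps for every event size, using the same number of events and her existing particles and alignments. The size at which Fourier shell correlation (FSC) drops steeply defines a large event. Five pixels is a sensible first guess, but both it and the ranking come from a single detector model and need checking on ours.

Third, and most important, she should divide each large event's one count equally among its pixels, so that an eight-pixel event adds 1/8 to each. Smaller events keep their sub-pixel centres of mass. This quiets the fine-scale noise from uncertain positions, leaving little for extra weighting to do.

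Should she need a coordinate list, she can record and flag the brightest pixels of large events. Their image must then be filtered in Fourier space by w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before summing. NPS means noise power spectrum, and the signal-to-noise ratio is SNR = 2FSC/(1 − FSC), taken at matched counts.

Fourth, she should plot the recounted map's SNR relative to the original, with all events included and alignments frozen. The advantage should grow towards high frequency, even if the quoted resolution barely moves.

Last, she should start again at motion correction. For a small protein like aldolase, most of the resolution gain may come from better alignment and more retained particles.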